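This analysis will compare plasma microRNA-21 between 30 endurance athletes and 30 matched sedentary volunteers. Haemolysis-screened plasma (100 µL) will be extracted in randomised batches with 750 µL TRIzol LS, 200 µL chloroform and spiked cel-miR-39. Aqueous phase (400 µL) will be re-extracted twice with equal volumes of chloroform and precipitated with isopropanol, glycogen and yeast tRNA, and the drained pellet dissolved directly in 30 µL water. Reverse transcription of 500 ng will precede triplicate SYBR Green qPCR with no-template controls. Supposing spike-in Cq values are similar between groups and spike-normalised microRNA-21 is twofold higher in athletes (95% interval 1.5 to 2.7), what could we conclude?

Let's look first at the unwashed pellet, which could carry inhibitors into reverse transcription. The two extra chloroform extractions remove most phenol, although some salt will remain. To manufacture our result, that residue would have to shift microRNA-21 relative to the spike by a whole cycle, and do so differently between groups. With randomised batches and similar spike Cq values, that is unlikely. Shared inhibition would mainly cost us sensitivity.

Then we have the 500 ng input. So little plasma contains very little RNA, so we are mostly weighing yeast carrier. But microRNA-21 and cel-miR-39 travel together in whatever fraction we take, and their ratio still reflects the amount per volume of plasma. Haemolysis screening also addresses the obvious source of contaminating cellular RNA.

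We can therefore conclude that plasma microRNA-21 is about twice as high in these athletes, with roughly 1.5 to 2.7 times compatible with the data. The omitted wash does not undermine that comparison. This is an association under our sampling conditions, so it does not identify the source tissue or distinguish a lasting training effect from a response to recent exercise.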